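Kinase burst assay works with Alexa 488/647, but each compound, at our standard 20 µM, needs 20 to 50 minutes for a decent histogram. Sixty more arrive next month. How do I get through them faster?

I would screen with short runs and save full histograms for the hits. Sixty compounds currently means 20 to 50 hours, whereas five minutes each is about a day with handling and controls. A few hundred bursts will give a population fraction to within about three percentage points if the states are well separated.

The spread in your times could also mean that some compounds fluoresce under 488 nm light at 20 µM and bury bursts, so check whether the slow runs had higher baselines.

1. Read all sixty at 20 µM in assay buffer on a plate reader, using your donor and acceptor bands, or take 30-second blanks on the microscope. Run the dark ones first, at the full dose.
2. Drop the fluorescent ones to 1 or 2 µM where potency allows, and repeat their blanks. Ten times Kd gives about 90% occupancy, though you need more if ATP competes. Record each dose, and treat a negative as unresolved unless you know that dose saturates.
3. Optimise the burst rate once on the DMSO control. Raise the protein towards 100 to 200 pM, stopping before coincident events distort the histogram, and raise the power until acceptor bleaching begins to show.
4. Use a passivated glass-bottom plate with 0.01% Tween 20 to limit protein loss. With a motorised stage, seal it and run unattended, making sure the immersion water will last.
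5. Stop each well at 300 to 500 bursts or ten minutes. Subtract each well's own background in each channel, since extra donor counts lower the apparent efficiency and can mimic a hit. Fit only the population fractions, fixing peak positions and widths from long control runs.
6. Include matched DMSO and a known inhibitor every ten or so wells. Repeat at full length anything more than three standard deviations from DMSO, and flag wells with too few bursts as unresolved.

If many compounds fluoresce and must stay at 20 µM, use this month to relabel with a redder donor, such as Cy3B or Atto 550, keeping Alexa 647. Far fewer compounds absorb at 532 or 561 nm, so this could be your biggest gain, though it needs the matching laser, filters and new correction factors.

Before the delivery, cut your existing recordings down to their first five minutes and see whether you would have made the same calls.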